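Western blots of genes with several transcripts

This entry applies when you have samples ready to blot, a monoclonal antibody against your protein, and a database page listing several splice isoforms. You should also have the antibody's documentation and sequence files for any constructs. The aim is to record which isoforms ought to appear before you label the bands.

1. Obtain the complete immunogen sequence, because the advertised domain may omit variable sequence that the antibody actually binds.
2. Translate each transcript and combine exact matches, because separate isoform names can conceal one protein.
3. Align every distinct protein along the whole immunogen. This step matters most, since it exposes partly shared tails that labels hide.
4. Record full matches as expected positives and partial matches as needing a test, because a monoclonal binds one small site that a partial match may or may not include.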